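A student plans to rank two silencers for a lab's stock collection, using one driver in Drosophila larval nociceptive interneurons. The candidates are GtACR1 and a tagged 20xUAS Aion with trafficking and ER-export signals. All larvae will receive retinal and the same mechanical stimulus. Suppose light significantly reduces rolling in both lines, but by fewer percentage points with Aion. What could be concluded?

Model answer: Each tool is judged against its own off state, which is presumed harmless. An abundant, efficiently trafficked channel may compromise cells even then, perhaps by leak or overload, leaving less for activation to remove.

This Aion construct impairs unlit behavior in these neurons. Its smaller drop could therefore reflect a lower starting point, and a good silencer might be discarded. Both tools inhibit, but they cannot yet be ranked.

The student should use Aion at 5xUAS, which is sufficient here. This is no universal rule, as KCR1 would enter the comparison in its validated 20xUAS lines. Every candidate's unlit, retinal-fed larvae must be compared with driver-only and effector-only controls. Where they differ, the student should exclude stray light, close Aion at 595 nm and retest, then reduce expression if the deficit persists. Only lines with normal baselines should be ranked.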